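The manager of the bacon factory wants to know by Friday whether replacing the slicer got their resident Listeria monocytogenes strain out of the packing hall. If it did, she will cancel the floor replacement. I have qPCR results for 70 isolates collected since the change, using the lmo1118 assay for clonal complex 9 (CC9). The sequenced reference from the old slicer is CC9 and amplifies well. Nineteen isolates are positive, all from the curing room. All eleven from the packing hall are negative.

Her decision rests on those eleven negatives, and I can't yet say what they are. Near-identical members of one clone can differ in whether they carry lmo1118, so a positive reference doesn't guarantee that its relatives will amplify. A branch lacking the gene could still occupy the hall.

I need a positive identity before I dismiss any isolate. I'll test the negatives for the factory's other CCs, commonest first. For each assay, I'll run known positives and negatives at matched DNA input and put the cycle threshold cutoff just above the early cluster of true positives. Later signals stay unassigned, since a cross-reaction could hide the very isolate she needs to hear about.

Whatever remains gets a species check and sequencing, hall isolates first, along with some curing room positives and a few exclusions. If I can sequence every negative, I'll skip the extra assays. Genome-wide distance to the slicer isolate will decide the matches.

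For now, I'll advise keeping the flooring order open. One match in the hall would overturn the apparent success.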